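Can a cell with no green fluorescent protein score as green? In a flow cytometer it can, after treatment with trans-Ned 19. This inhibitor's own fluorescence pushes negative cells over a threshold set without it, so each dose needs its own threshold. A substance added to change the biology can also be seen by the instrument.

**Exercise**

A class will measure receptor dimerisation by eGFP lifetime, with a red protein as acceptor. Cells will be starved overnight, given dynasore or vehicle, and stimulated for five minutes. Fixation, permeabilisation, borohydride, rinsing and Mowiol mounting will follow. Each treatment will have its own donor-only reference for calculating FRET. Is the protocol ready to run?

**Solution**

The protocol assumes that a treatment affects the detector only through the cells. Wherever the treatment also shines, its light passes for a response. Dynasore stands where trans-Ned 19 did, and a shortened lifetime replaces the crossed threshold, so the class could mistake drug light for dimerisation in the raw lifetimes. The cytometry remedy does not transfer, though. Lifetime is an average weighted by photons, and the drug's weight differs between reference and sample as expression and quenching change.

The protocol therefore needs a pilot. Dynasore is broadly fluorescent and can remain after every listed step, dispersed through the Mowiol. An apparent 0.7 ns in place of 2.0 ns resembles 65% FRET.

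Prepare wells with no cells, untransfected cells and donor alone, each with drug or vehicle, and image both channels at the intended settings and delay. Look between cells before masking. If the drug adds appreciable light, use dominant-negative dynamin. Add an acceptor anisotropy measurement too: real transfer lowers it, whereas dynasore can raise it towards 0.4.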